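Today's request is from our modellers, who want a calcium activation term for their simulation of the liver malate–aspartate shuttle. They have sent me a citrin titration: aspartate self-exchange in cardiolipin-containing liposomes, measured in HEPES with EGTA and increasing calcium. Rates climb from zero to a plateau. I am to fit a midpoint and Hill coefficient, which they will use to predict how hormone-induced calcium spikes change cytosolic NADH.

I should not fit this yet. The recipe contains neither magnesium nor salt, so the curve may describe anionic membranes recovering their counter-ions. Citrin is known to give this false dependence, while working equally well with or without calcium when magnesium is present. A fitted term could give the model a switch that liver cells lack.

I will ask for fresh liposomes formed in 5 mM EGTA and about 3 mM MgCl₂, with magnesium in all washes. The endpoints come first: 5 mM EGTA with no calcium, and with about 6 mM, both adjusted to pH 7.4 and 1.5 mM free Mg²⁺. Total magnesium must be lower in the second, because calcium displaces it from EGTA.

The transport domain alone and a folded calcium-site mutant should run alongside, with initial rates normalised to incorporated protein. I will fit a new titration only if the wild type alone responds. Otherwise, these data justify no activation term. Extending either answer to aspartate/glutamate exchange needs measurements at a controlled membrane potential, since that reaction is electrogenic.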